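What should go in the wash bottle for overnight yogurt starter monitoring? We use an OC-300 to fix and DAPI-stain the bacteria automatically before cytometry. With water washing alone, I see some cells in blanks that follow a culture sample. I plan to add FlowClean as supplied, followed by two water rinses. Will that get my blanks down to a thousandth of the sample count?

A DAPI fingerprint reflects whatever the cells met during incubation, which probably includes cleaner that survived rinsing. FlowClean can distort it at 10% or as supplied, and the undiluted product offers little over water for removing cells. Use 1% instead: mix 2 mL with 198 mL ultrapure water, wash the complete sample path after each measurement, then rinse twice with ultrapure water. Blanks will probably still hold 1–4% of the preceding concentration, well above your target. Few species have been checked, so verify your starter's patterns against manual staining and water-only washing.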